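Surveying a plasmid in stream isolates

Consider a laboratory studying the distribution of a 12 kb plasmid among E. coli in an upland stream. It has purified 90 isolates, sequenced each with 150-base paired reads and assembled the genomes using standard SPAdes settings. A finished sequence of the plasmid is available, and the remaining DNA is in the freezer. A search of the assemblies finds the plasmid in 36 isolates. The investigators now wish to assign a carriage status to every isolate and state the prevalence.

An assembly is a simplified interpretation of the reads, and simplification can remove a plasmid completely. No contig or final graph node need remain, even when sequencing was deep and the same plasmid assembled in other isolates. A claim of absence must therefore rest on the reads. Limited evidence suggests that such losses affect several plasmids in a hundred, but an individual plasmid may fare much better or worse.

At this stage, 40% is a minimum prevalence, and 54 isolates are "not detected in the assembly". Each of them is examined as follows.

1. Trimmed reads are mapped simultaneously to the finished plasmid and the isolate's assembly. This prevents sequence common to both from passing as unique evidence for the plasmid.
2. Breadth is computed as the number of plasmid bases covered divided by the plasmid's length. Relative depth is computed as the median depth on the plasmid divided by that on the chromosome.
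3. Both values are compared with those of proven carriers and negative controls. These supply the thresholds and test a procedure whose accuracy has not been formally established.
4. Near-total breadth at a depth typical of carriers is accepted as presence. Coverage of transposons or insertion sequences alone is not. Very shallow coverage suggests either contamination or a minority of carrying cells.
5. The reads are reassembled with plasmidSPAdes and searched again, especially after positive mapping. Alternative assemblers or k-mer lengths may also recover the molecule. Because plasmidSPAdes misses plasmids with coverage close to the chromosome's, an unsuccessful attempt does not overturn the mapping.
6. Uncertain cases are decided by PCR on the frozen extracts.

Prevalence is then recalculated with any additional carriers. Adequately sequenced isolates without plasmid-specific coverage are described as "not detected in the reads", a phrase that leaves room for plasmids lost while growing the cells, extracting DNA or preparing libraries.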